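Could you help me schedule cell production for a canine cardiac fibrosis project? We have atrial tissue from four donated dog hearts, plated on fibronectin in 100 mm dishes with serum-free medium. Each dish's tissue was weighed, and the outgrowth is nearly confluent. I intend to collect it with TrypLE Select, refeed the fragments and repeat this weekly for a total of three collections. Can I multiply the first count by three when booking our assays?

With refeeding alone, you should count only on the first collection. About seven minutes of TrypLE can leave a dish poorly adhesive, probably by stripping its fibronectin. Serum would supply new attachment proteins, but your medium may not, and you cannot rely on matrix left by the cells. The fragments may go on releasing cells that have nothing to grip.

The change that matters most is to restore fibronectin every time you harvest and keep the tissue.

1. Aspirate the medium and wash with saline free of calcium and magnesium.
2. Apply 1× TrypLE Select at 37°C until the outgrowth detaches, allowing no more than about seven or eight minutes.
3. Dilute and recover the suspension. Wash away the remaining enzyme gently so that the fragments stay put.
4. Cover the plastic and tissue with 10 µg/mL fibronectin in saline for 30 minutes. Start with about 5 mL per dish at 37°C.
5. Exchange this for complete serum-free medium and incubate. Alternatively, skip the soak and include 10 µg/mL fibronectin in the fresh medium.
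6. Collect again near confluence, allowing about a week.

Between collections, look for flattened cells advancing from the tissue. Clumps surrounded by empty plastic point to poor attachment, especially if time-lapse images show cells coming out and turning back.

The evidence for this problem is thin and comes from human atrial cultures in an isolator. Coating loss has not been measured directly, and some setups appear to manage without recoating. To check yours, assign dishes with matched tissue masses from each dog to plain refeeding, the fibronectin soak or supplemented medium. Calculate viable cells per milligram and divide each second harvest by its first. Book your assays from those figures, because there is no established recovery factor to borrow.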